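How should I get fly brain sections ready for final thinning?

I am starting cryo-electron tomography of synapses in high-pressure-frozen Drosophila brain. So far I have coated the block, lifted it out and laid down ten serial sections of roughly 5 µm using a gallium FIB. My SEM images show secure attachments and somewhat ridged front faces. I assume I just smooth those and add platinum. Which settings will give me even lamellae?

Ridges like those arise when an ion beam passes through an irregular surface and cuts unevenly beneath it. Platinum laid over them develops gaps, and thinning draws those gaps out into stripes known as curtains. Simply smoothing first falls short even with a weak beam, most likely because it enters through the section's raw top and makes new ridges. Your block's coating does not cover those freshly cut surfaces.

The decisive step is to shield the tops beforehand. Face the grid straight at the injector and apply organometallic platinum for some 20 seconds. Next, face it straight at the ion beam and run a cleaning cross-section through the cap at each front edge (30 kV, 1 nA, depth about 4 µm). Go back to about 10°, coat the smoothed faces for 60 seconds, and thin with decreasing currents down to 50 pA.

This rests on qualitative observations in roots, and reports from other groups are inconsistent, so try one section first. In cryo-TEM, stripes starting at breaks in the platinum mean the face preparation or coating needs attention.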